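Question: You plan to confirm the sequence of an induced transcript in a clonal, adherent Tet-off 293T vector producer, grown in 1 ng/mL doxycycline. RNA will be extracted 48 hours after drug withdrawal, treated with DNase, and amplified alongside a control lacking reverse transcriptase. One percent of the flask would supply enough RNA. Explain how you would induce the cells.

Model answer: Genomic DNA might masquerade as transcript, but the DNase and control cover that possibility.

Withdrawal involves exchanging liquid above weakly adherent material, some of which may be swept away. This matters when the result depends on how much stays behind, and it is probably why rinsed producers tend to yield less, and less evenly, over a week.

Here the result is a sequence. Some cells may well detach, but the rest belong to the same clone, make the same transcript and provide ample RNA. Partial loss cannot change the answer.

I would therefore do a conventional washout: remove the medium, rinse twice with warm PBS, add doxycycline-free medium and extract RNA at 48 hours.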